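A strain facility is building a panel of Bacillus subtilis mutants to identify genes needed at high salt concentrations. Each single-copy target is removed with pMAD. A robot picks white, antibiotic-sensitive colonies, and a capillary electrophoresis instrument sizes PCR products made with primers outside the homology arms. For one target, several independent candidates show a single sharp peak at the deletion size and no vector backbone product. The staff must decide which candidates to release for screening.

Release candidates only after a PCR directed at the interior of the deleted sequence comes back negative with valid controls.

**1. Why is a single correct peak insufficient?**

The instrument sizes only products from the native locus. During pMAD deletion, even a single-copy target can end up at a second location, changing neither that peak nor the vector tests. If expressed there, it could mask salt sensitivity.

**2. How should the deciding reaction be set up?**

Both primers must bind within the removed DNA, clear of homology arms, remaining coding ends and paralogous sequence. Each plate needs a parental well that amplifies and a template-free well that does not. Every colony-purified candidate must also yield a product from an unrelated locus, proving that its DNA is amplifiable.

**3. What does an internal peak mean?**

It suggests a displaced copy, mixed cells or contamination. Staff should restreak, test newly prepared DNA and reject persistent positives. The evidence for displaced copies is too slight to predict how many to expect, so each candidate needs its own test.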